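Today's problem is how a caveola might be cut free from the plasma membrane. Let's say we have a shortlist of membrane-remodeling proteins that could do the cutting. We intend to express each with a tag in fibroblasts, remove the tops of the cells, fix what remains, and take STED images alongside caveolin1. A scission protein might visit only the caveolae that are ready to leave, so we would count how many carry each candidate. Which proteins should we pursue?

Notice that our hypothesis makes almost any partial overlap look like success. Yet on these membranes, two quite different proteins give much the same number. Tagged EHBP1 overlaps about a fifth of caveolae and really sits mainly at highly curved ones. At least one dynamin2 mutant, when overexpressed, comes close to that share, but correlative electron microscopy shows it strongly at clathrin sites and weakly, if at all, at caveolae. We could spend years on a protein like that.

So first, label three things: the candidate, caveolin1 and clathrin. Thermo Fisher's heavy chain antibody MA1-065 works at 1:2000. This tells you whether the candidate occupies clathrin sites, though the extra color has not been shown to make caveolar scoring itself more accurate.

Second, select several hundred caveolae, spread over several cells, that are far from clathrin. Try 150 nm between edges as your opening cutoff, and score each as positive or negative.

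Third, place patches of the same size on membrane without caveolae, equally far from clathrin, and score them by the same rule. They tell you what luck alone would give.

Fourth, compare the two fractions. If caveolae are clearly ahead, the excess comes from neither chance nor adjacent clathrin, and you continue. If they aren't, write that you detected no association away from clathrin and that the overlap near it is unsettled.

Fifth comes the step that earns the word caveolar. Stain the endogenous protein, image it by STED, prepare a platinum replica of that same membrane, and align the two images. Now you can see whether the signal lies on objects with caveolar structure. This takes work, and a brief or sparse visitor can still escape it, so a negative doesn't exclude a role in scission.

For our shortlist, we will take into uptake assays first those candidates that beat the patches and hold up on the replicas.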